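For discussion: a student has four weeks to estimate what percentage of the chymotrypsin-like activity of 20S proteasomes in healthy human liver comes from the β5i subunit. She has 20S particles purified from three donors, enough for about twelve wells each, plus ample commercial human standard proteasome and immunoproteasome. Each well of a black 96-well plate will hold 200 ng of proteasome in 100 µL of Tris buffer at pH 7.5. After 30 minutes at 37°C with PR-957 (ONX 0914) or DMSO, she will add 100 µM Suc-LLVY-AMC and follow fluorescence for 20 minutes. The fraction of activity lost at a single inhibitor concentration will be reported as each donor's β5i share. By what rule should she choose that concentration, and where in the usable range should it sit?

The activity lost equals the β5i share only if nearly all β5i is inactivated while β5 is spared. PR-957 is only moderately selective and binds irreversibly, so the window depends on time and temperature. She should find it by titrating both commercial preparations under her exact conditions, aiming for, say, at least 95% inhibition of the immunoproteasome's sensitive activity and at most 5% of the standard's.

Inhibitor depletion could distort this, but 200 ng in 100 µL is only about 3 nM proteasome, assuming 700 kDa, and matched loading largely accounts for it. Unequal substrate turnover by the two subunits does no harm either, since she wants a share of activity rather than of protein.

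It is then tempting to take the lowest concentration that silences the immunoproteasome. But that relies on liver β5i responding like commercial β5i. Liver contains intermediate proteasomes, in which β5i sits alongside standard catalytic subunits, and neither reference represents them. They may be equally sensitive, but if they react more slowly, surviving β5i would be counted as β5, and three donors could agree nicely while all reading low. The bottom of the window leaves no margin for that, whereas the cost of going higher is measured directly on the standard proteasome.

Her twelve wells per donor can test this, with triplicates of DMSO, the chosen concentration, a threefold lower one, and a dose blocking both subunits to define background. If liver inhibition rises between the two selective doses by more than the references predict, she has not shown a plateau and should report the share as a probable underestimate.

I am confident of the rule, though less sure that liver will differ from the references. She should work at the top of the window, using the highest concentration that leaves standard proteasome about 95% active, and include the lower dose as her plateau check.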